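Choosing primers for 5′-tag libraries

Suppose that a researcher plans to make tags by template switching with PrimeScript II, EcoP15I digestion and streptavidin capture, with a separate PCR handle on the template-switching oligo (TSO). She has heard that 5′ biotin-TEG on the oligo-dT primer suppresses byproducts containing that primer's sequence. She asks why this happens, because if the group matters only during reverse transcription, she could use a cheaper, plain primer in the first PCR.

The cause has not been shown. Bench experience says to expect these byproducts from an unmodified primer and to expect biotin-TEG to suppress them, but it does not identify the step involved. One possibility is that reverse transcriptase copies the primer to its free 5′ end and switches onto the TSO unless a bulky group hinders it. Another is that biotin-TEG interferes with later amplification, cutting or ligation of the byproducts. If the second is right, a plain PCR primer could forfeit the benefit. She should therefore keep the modification through both reactions, which covers either possibility.

The oligo-dT primer needs an EcoP15I site and a 20-base dT stretch. The DNA/RNA TSO needs its own handle, an EcoP15I site and three 3′ riboguanosines. Both are ordered with 5′ biotin-TEG, even though capture alone would call for it only on the TSO.

She begins by reverse-transcribing more than 100 ng of poly(A) RNA with PrimeScript II and 1.2 µM of each oligo, in 10 µl at 42°C for 60 minutes. After hydrolyzing the RNA, she makes double-stranded cDNA in three PCR cycles, with 0.3 µM each of the modified oligo-dT primer and a biotin-TEG primer matching the TSO. She purifies the product and digests it with 10 units of EcoP15I in 50 µl at 37°C for 16 hours. She then captures the fragments on streptavidin and ligates 100 pmol of an adaptor with a degenerate two-base 5′ overhang.

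Biotinylated fragments from the poly(A) end can bind the beads too, so she selects 5′ ends with twelve PCR cycles from the ligated adaptor and the TSO handle. Finally, she gel-purifies the product matching both adaptors plus the tag, about 97 bp with SOLiD adaptors, and sequences 25 bases from the ligated adaptor. Her order should include enough biotin-TEG oligo-dT primer for both reverse transcription and the first PCR.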